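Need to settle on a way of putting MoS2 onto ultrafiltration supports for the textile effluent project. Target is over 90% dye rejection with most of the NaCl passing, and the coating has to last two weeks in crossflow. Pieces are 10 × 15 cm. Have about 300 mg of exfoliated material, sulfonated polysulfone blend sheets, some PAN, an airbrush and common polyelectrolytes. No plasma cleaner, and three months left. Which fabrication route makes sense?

I'd use layer-by-layer deposition on the sulfonated polysulfone, with a light crosslink. The support is already charged, so it needs no plasma, and anchoring each layer gives you a good chance of surviving crossflow.

Clamp each sheet in a frame so only the skin is coated. Alternate 1 g/L PAH or branched PEI with 0.1 g/L aqueous, negatively charged MoS2, for 15 minutes each with thorough rinses. Start with four bilayers, cap with polyamine, and crosslink in 0.2% glutaraldehyde for 30 minutes in a hood. Keep the layer count low so NaCl passes. Reusing 50 mL for two depositions takes 10 mg per piece, leaving plenty for optimising on small coupons. If anionic dyes foul the surface, finish with PSS.

Never-dried MoS2 multilayers can peel off this support in water, so try 10 minutes at 60 °C after the final rinse, before storage. This costs some flux, and drying fully collapses the support pores. A crosslinked film may not need it, so soak dried and undried coupons and compare bare patches and rejection.

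Airbrushing the same layers is quicker if you need many sheets, but overspray wastes material. Pressure-assisted deposition followed by crosslinking uses MoS2 most efficiently and is my fallback if rejection stays low, provided you have a cell that size. PAN hydrolysed in 2 M NaOH at 50 °C for about 30 minutes is the backup support if adhesion disappoints.

Start a two-week crossflow trial within the first month, using realistic salt levels and pH, since salt can loosen multilayers and MoS2 oxidises faster in alkali, especially if chemically exfoliated. Run a polymer-only control to show what the MoS2 adds.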